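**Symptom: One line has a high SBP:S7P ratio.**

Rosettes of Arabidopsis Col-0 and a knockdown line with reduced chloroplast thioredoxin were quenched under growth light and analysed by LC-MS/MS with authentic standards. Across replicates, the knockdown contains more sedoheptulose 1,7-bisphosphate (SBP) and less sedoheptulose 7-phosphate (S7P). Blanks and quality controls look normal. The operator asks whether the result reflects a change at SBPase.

**Likely cause:** The balance at SBPase has probably shifted. Total SBP can mislead in cassava and maize, where much of the signal fails to label in ¹³CO₂ and apparently lies outside the Calvin–Benson cycle. These plants are Arabidopsis, whose SBP labels along with the other intermediates, so the ordinary reading applies.

**Action:** Calculate the ratio from the measured totals and compare the genotypes across biological replicates, with no correction. Report the increase as consistent with lower SBPase activity relative to neighbouring enzymes, which fits the enzyme's activation by thioredoxin.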